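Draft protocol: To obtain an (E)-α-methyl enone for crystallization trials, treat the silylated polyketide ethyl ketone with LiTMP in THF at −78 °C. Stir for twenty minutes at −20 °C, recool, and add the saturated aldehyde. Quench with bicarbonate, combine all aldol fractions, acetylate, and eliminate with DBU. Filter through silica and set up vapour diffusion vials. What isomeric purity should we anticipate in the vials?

Comments: The draft treats the composition of an intermediate mixture as irrelevant because its new stereocentres will disappear. However, those centres can steer the very reaction that removes them, passing an early bias on to the product.

Here the bias probably enters at −20 °C, where a change in the enolate may shift the aldol ratio. Anticipate only about 75% E, a rough figure drawn from few ketones enolized above −30 °C. The remaining Z could hinder crystallization and make a crystalline compound seem to be an oil.

Pooling is acceptable, but the enolate must stay cold, since its temperature can dictate a geometry that DBU won't reliably repair.

1. Add LiTMP (2 equivalents) at −78 °C and stir for 30 minutes.
2. Warm only to −50 °C, measured internally, for 20 minutes.
3. Add aldehyde (1.5 equivalents) at −78 °C, quench after 2 hours, and chromatograph.
4. Acetylate with acetic anhydride (4 equivalents) and DMAP (5 equivalents) at 0 °C for 30 minutes, purify, and stir overnight with DBU (35 equivalents).
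5. Check the crude β-vinyl integrals before purifying and filling the vials.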